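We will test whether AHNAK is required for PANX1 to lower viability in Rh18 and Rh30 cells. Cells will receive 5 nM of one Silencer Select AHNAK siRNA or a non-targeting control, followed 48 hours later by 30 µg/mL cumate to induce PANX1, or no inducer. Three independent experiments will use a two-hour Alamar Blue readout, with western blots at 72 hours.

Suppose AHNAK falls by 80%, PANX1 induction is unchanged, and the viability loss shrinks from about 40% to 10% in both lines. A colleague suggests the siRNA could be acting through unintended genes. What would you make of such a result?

The informative feature is that knockdown changes the response to PANX1 induction. Any alternative explanation must remove about three quarters of that response while leaving PANX1 expression intact.

The colleague's mechanism is real. An siRNA can repress other transcripts through its seed sequence, a non-targeting control has a different seed, and two related lines may share the same unintended targets. However, a chemically modified siRNA at 5 nM limits such repression, which is usually modest for any one gene. It would also have to affect something needed for the PANX1 response, in both lines. That is possible, but less likely than an effect of the intended protein, which is known to have fallen by 80%. Unchanged induction removes the simplest artefact, interference with the cumate system.

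A second possibility is that the siRNA alters baseline growth enough to compress the assay. Cells that have already stopped dividing leave little proliferation for PANX1 to suppress, and overgrown wells can flatten the Alamar Blue response. Shrinking a 40% loss to 10% would require a substantial baseline change or saturation, whereas a simple proportional change cancels when each induced sample is compared with its own uninduced control. The planned uninduced wells will reveal a large shift, and nothing described suggests one.

Provided those wells are comparable, the likeliest reading is that AHNAK is needed for much of the PANX1-induced fall in viability, measured here as metabolic signal. The remaining 10% could reflect residual AHNAK or an independent route. The off-target suggestion does not overturn that reading, but one sequence cannot exclude it. Reproducing the protection with a second, non-overlapping siRNA or CRISPR interference is the proportionate confirmation before stating the requirement firmly, and is easier than re-expressing such an enormous protein.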